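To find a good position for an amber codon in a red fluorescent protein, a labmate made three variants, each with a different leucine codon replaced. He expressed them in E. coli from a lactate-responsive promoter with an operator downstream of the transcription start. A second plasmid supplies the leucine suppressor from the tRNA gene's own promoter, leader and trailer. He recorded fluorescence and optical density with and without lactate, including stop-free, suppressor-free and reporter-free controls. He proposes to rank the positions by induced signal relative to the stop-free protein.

His proposed analysis is appropriate. A downstream operator becomes a hazard when it is transcribed onto the 5′ end of the suppressor itself. Host processing may then fail to yield active tRNA, and a hammerhead ribozyme cutting just before the first tRNA nucleotide is a way to restore it. Here the operator is on the reporter's messenger RNA. The suppressor comes from a separate gene with its natural flanks, so RNase P receives its normal substrate and there is no reason to add a ribozyme.

He can finish the job with the readings he already has.

1. Subtract the medium blanks, then divide each culture's fluorescence by its optical density. Compare cultures at similar growth stages.
2. Subtract the value for reporter-free cells to remove the host's own fluorescence.
3. Confirm that lactate induces the stop-free protein, which establishes that the promoter and the measurement are working.
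4. Divide each variant's induced value by the induced value of the stop-free protein in the same suppressor-bearing host. This is the fraction of output retained, and he should report it with the spread among replicates.
5. Examine each variant without the suppressor. Substantial fluorescence there would mean that the stop is being bypassed or does not inactivate the protein, making it a poor control point.
6. Choose the position with the highest retention among those that depend on the suppressor. Positions that differ by less than the replicate variation should be treated as tied.

He should expect some loss of brightness if his host has release factor 1, because termination competes with readthrough. The suppressor puts leucine back at each site, so the full-length proteins should be identical, and differences will mainly reflect how well each stop is read in its context. His uninduced readings describe the reporter promoter's leak with suppressor continuously available. No recloning is needed before he makes his choice.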